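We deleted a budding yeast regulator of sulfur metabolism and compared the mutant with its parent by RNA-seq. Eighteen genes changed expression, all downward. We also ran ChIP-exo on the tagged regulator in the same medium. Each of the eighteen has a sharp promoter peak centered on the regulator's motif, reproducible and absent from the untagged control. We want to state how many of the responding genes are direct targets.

Start from how a peak arises. A protein occupies DNA, formaldehyde fixes it there, and an antibody recovers the complex. Either of the last two steps can fail at an occupied site, so the responsive genes with bound promoters number

B = D + M,

where D counts those detected and M those missed.

Every missed gene must be among the responders lacking a peak. With R responders in total, it follows that

0 ≤ M ≤ R − D.

When R exceeds D, assuming M = 0 can undercount direct targets. Peakless responders with a proximal motif then remain candidates until tested without crosslinking or antibodies.

Here R = 18. To count D, accept promoter peaks over motifs and discount diffuse gene-body signal. All eighteen qualify, so R − D = 0, which forces M = 0. Whatever ChIP overlooked elsewhere in the genome, it cannot have pushed any of these genes into the indirect class.

The ordinary overlap therefore gives the answer. Report all eighteen as likely direct targets, with no further binding assay needed. Keep the word "likely," since occupancy alone does not prove that a site causes the response.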